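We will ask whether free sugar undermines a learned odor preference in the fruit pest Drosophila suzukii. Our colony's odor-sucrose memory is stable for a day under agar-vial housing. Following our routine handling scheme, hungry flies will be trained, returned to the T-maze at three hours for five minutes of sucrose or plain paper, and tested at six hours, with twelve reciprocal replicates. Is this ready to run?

A reviewer's first doubt would be whether this species remembers long enough, but a memory lasting a day comfortably covers your test. My hesitation is that a broad question about a reward is being put in a single, convenient enclosure. When animals come upon a reward again, what happens to their earlier learning can hinge on the enclosure itself, so a negative answer may describe the apparatus more than the species.

You have chosen the very enclosure in which D. melanogaster shows no detectable loss. Those flies do reduce their learned approach when the sucrose is presented in vials like their starvation housing. The evidence comes from one laboratory and the cause is unknown, so I can only suspect the same of suzukii. If it holds, however, twelve tidy replicates would lead you to declare this pest's preference proof against free sugar when it isn't.

I would add housing-type vials as the principal condition before starting. There is no need to alter training, because in melanogaster vials are effective whether or not training took place in them. Use 25 ml vials with 3 ml of 1% agar, lined with dried-sucrose paper or plain paper. Give five minutes at three hours, and then return the flies to sugar-free agar. Don't add fruit scent for realism, since a novel odor with the sugar protects the melanogaster memory. Keep the maze pair for comparison: if the species are alike, scores should fall only after sucrose in the unscented vials.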